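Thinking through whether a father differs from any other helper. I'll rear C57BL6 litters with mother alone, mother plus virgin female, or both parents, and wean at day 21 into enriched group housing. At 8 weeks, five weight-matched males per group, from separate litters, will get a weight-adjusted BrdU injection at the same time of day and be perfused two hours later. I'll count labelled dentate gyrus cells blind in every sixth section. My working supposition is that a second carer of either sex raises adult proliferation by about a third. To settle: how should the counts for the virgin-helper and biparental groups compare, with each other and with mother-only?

BrdU is incorporated into DNA during S phase and is cleared quickly after injection. At two hours, labelled cells have had essentially no time to divide again, differentiate or die, so the count is a snapshot of cells synthesising DNA.

Could rearing alter delivery of the label and so mimic a change in proliferation? It would have to shift absorption or brain entry enough to move many S-phase cells across the detection threshold. These are healthy males of one strain and age, matched for weight, dosed by weight at the same hour, and housed alike for five weeks. Nuclei are scored as positive or negative, so modest differences in uptake would mostly alter staining intensity. There is no good reason to expect a delivery difference approaching a third, and I can read the counts as proliferation.

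If my supposition is right, the virgin-helper and biparental groups should be about equal, each at roughly 1.33 times mother-only. For illustration, 300 cells counted in the mother-only series would correspond to about 400 in each of the others, or 1,800 against 2,400 after multiplying by six. Separate litters make each male an independent replicate.

That pattern would point to the benefit of a second carer, whichever sex. A specifically paternal effect would put the biparental group above the virgin-helper group. With five per group, I'll report that difference with its confidence interval, since a small paternal advantage could go undetected.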